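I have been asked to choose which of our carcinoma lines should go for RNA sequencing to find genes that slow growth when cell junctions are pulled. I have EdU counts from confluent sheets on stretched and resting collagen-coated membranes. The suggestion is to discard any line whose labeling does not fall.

Stretch also loads matrix adhesions, even barely visible ones, and the resulting focal adhesion kinase (FAK) activity can offset a junctional brake. I could therefore discard exactly the lines we want.

Before choosing, I will inhibit FAK in stretched and resting chambers, from two hours before loading until fixation. I want lines whose stretched-to-resting EdU ratio then falls below one, and returns toward one with α-catenin knockdown under that same inhibition. Reports from other labs conflict, so I will check in each line that stretch raises FAK phosphorylation and the drug prevents it.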